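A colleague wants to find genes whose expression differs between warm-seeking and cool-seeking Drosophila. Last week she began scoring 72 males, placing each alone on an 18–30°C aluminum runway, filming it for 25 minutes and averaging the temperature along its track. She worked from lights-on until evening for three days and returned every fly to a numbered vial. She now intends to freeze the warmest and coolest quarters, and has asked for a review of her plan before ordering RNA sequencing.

The flies should be scored again before any are frozen. Preferred temperature climbs through the light period, so her warm group is likely to contain too many evening flies and her cool group too many morning flies. Sequencing would then compare groups sorted partly by appointment time, weakening any real expression difference.

The all-day schedule came from the 25-minute trial, a length inherited from group assays. A lone fly settles in about three minutes, and a single reading at that point gives much the same answer as waiting 10–20 minutes. She does not need the films to rank her flies.

She should repeat the scoring as follows.

1. Let the gradient equilibrate for about ten minutes, with Fluon on the walls and ceiling, steady lighting, a room near 25°C and 50–65% humidity.
2. Compare readings at 3, 10 and 20 minutes, using about a dozen spare flies per duration at the same time of day. The short timing rests on limited evidence from one laboratory. She should extend it only if the drift is appreciable beside the gap she expects between her groups.
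3. Reserve the same two mid-afternoon hours each day, and test the flies in random order.
4. Release one fly, leave it undisturbed for three minutes and record the temperature where it sits. An infrared thermometer must first be checked against a contact probe, since bare metal and plastic lids distort its readings.
5. Return the fly to its vial and recheck the gradient.
6. Retest the candidates the next afternoon to confirm that their choices are similar, then freeze both groups at the same hour.

With two minutes of handling, a window holds 120 ÷ (3 + 2) = 24 flies. All 72 fit into three afternoons, and their ranks will reflect the flies much more than the clock.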